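BioID is meant to find a protein's neighbours. You attach an enzyme that marks nearby proteins with biotin, and see what lights up. Yet some true neighbours stay faint, possibly because they offer few sites for the mark. You asked about closeness, and the method also demanded a willing substrate. Any such second demand turns some real positives into blanks.

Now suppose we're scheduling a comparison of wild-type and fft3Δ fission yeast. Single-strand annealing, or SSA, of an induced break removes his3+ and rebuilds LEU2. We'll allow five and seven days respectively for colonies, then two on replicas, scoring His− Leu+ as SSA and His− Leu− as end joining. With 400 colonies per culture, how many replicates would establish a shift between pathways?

Our score also makes a second demand, so it can lose real events. Repair corresponds to closeness, and growth without leucine to accepting biotin. Every repaired colony that fails to grow gets credited to end joining, and replication will only make that false shift more convincing.

His− Leu− colonies of this mutant really can carry the SSA product, even with the extra days. The evidence is limited, and the reason unknown. So before choosing a replicate number, book time to recover at least 10–20 double negatives per strain from the nonselective plates and sequence their junctions. Multiply the double-negative count by the fraction carrying SSA, add that to the His− Leu+ count, and plan replicates around the corrected proportions. Reserve samples, too, for qPCR time courses of cutting and of the rebuilt junction, to see whether SSA comes late.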